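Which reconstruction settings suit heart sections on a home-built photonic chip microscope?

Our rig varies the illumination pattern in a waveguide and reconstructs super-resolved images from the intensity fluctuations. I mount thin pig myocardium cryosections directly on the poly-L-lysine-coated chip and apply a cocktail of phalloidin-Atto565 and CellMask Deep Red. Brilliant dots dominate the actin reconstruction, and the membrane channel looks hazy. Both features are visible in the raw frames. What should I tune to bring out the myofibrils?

Change the staining first. Your rig excites the chip surface just as ordinary waveguide TIRF does, and pairing phalloidin with CellMask leaves bright deposits there. Reconstruction treats them as real fluorescent objects. Phalloidin by itself does not leave these deposits, while swapping to Atto647N in the cocktail will not prevent them.

Split serial sections between an actin chip and a membrane chip, with no shared solutions. Clear the pickup medium in PBS at 37 °C, three times for 10 minutes. Use 1:100 phalloidin on the first and 1:2,000 CellMask on the second, each for 15 minutes in room-temperature PBS, followed by two 5-minute washes.

The haze is probably CellMask bound to the chip. Run the laser through the waveguide until the tissue-free background flattens out, and only then begin your membrane stack. The two reconstructions will let you compare fiber organization, though not fine colocalization.

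The dots are not well characterized, so verify the diagnosis by comparing raw frames from cocktail and phalloidin-only chips at equal power and exposure.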